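On day six, a cancer cell line can seem untouched by an inhibitor of the enzyme MTAP, while a known sensitive line is already responding. By day twelve it can be highly sensitive too, possibly because making extra enzyme protects it only temporarily.

A heme-binding protein of the TANGO2 family can mislead similarly. Its telltale absorbance peak may take hours to emerge, perhaps because the heme supplied is oxidised, so an early spectrum looks negative. Both tests confuse "not yet" with "never" by allowing only the time that fast responders need.

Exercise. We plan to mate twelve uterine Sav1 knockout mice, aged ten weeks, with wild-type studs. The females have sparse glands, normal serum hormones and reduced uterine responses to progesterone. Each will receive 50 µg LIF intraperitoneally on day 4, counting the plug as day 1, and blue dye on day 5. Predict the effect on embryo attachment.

Solution. The appointment was set by normal mice, as day six was set by the sensitive line. The slow responder is the mutant uterus, which takes longer to complete the progesterone priming that LIF requires. Expect little or no rescue, inviting the false conclusion that LIF cannot help. Unlike a cuvette, this system needs the reagent added later, as well as a later reading.

Receptivity in this line lags by about a day despite normal hormones. Inject at 09:00 on day 5 and expect sites on day 6, comparing with vehicle-treated mutants because some implant unaided. Decidualization may still be deficient. To test longer priming, induce diapause in both genotypes: ovariectomize on the morning of day 4, give 2 mg progesterone daily from day 5, and give 25 ng estradiol plus 50 µg LIF on day 9. Examine decidua on days 11 and 13.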